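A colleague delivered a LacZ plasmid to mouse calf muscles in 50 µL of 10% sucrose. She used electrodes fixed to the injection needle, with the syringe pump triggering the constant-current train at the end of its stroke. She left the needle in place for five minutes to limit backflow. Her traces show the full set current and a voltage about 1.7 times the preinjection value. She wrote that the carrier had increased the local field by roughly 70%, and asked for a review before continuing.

At fixed current and electrode geometry, the field varies approximately inversely with the conductance at the moment of the pulse. This causes trouble when someone injects sucrose and waits before pulsing, because muscle conductance rebounds within minutes and the expected enhancement disappears.

Here, the pump fired the train as the injection ended. The five minutes with the needle in place came afterward, so they could not have weakened a field that had already been applied. Her voltage reading also comes from the treatment itself.

Her interpretation stands. Conductance is G = I/V, and the delivered current was unchanged, so G_baseline/G_pulse equals V_pulse/V_baseline, or about 1.7. Reaching the full current also shows that the stimulator had enough voltage available. She is right to say "roughly," since the electrode interface accounts for some of the measured voltage.

She should continue with the same procedure, including the pause before withdrawal, and stain the muscles as planned. Her methods section should mention the pump trigger so that others can reproduce the timing.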